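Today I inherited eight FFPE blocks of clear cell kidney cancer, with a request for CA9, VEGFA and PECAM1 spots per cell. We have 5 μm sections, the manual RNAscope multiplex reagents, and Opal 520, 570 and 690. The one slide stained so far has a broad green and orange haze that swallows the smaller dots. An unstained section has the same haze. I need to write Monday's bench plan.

The haze is autofluorescence, so I need a photobleach, and the main decision is where to put it. Pretreatment feels safest, but bleaching there weakens staining, presumably because alkali attacks the RNA before the probes bind. Leaving it until last could destroy my Opals. The useful gap comes just after AMP3, when the trees are built and neither HRP nor dye is on the slide.

On Monday I will pretreat normally, including the kit's peroxide block, then hybridize and run all three AMPs. After a PBS rinse, the slides will lie flat in a clear dish of fresh 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS, on a white lightbox for 30 minutes. I will rinse well with sterile deionized water and then wash buffer to protect the HRP, and develop each channel.

The evidence for this order is only qualitative, so spare adjacent sections go first, with PPIB and dapB, bleached and unbleached. At matched exposures I want less haze, steady PPIB counts and blank dapB. If counts drop, I will shorten the bleach.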